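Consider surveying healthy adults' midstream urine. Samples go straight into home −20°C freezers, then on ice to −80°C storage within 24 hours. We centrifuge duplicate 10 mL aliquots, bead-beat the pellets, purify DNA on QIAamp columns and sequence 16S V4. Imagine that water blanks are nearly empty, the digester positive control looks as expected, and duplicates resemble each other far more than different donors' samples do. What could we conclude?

Let's start with what we detect: bacterial DNA in the pellet, from living or dead cells. If it were all reagent background, we would expect samples to resemble the blanks and donors to be interchangeable. Nearly empty blanks and matching duplicates argue strongly against that, while the digester control shows that the workflow recovers an expected community.

Could home freezers create the donor differences? Duplicates share their storage history, so their agreement can't exclude it. But growth stops on freezing, cooling allows little time for division, and DNA loss over a day at −20°C should be slight. Provided samples stay frozen in transit, storage is very unlikely to produce such a strong pattern.

Then we ask where the DNA originated. Midstream urine passes the urethra and genital surfaces, whose communities are also personal, so even a sterile bladder could give this result. That would matter for a claim about the bladder, but those organisms are legitimately part of a voided urine survey.

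We can conclude that these midstream samples contain bacterial DNA above background, with reproducible profiles whose differences between donors exceed technical variation. That finding does not establish viability, bladder residence or stability over time.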